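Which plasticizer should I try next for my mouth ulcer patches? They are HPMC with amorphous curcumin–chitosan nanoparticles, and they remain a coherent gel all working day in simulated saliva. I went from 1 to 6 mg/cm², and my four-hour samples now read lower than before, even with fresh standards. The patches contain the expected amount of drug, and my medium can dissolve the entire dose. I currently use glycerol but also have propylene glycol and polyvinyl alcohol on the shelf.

Replace the HPMC first. Your readings are plausible, because a heavier load in a long-lived gel can release less total drug. The particles probably dissolve faster than curcumin can leave, causing it to precipitate internally. Neither propylene glycol nor a little polyvinyl alcohol is likely to overcome that.

Recast at 6 mg/cm² in hydroxypropyl starch, confirm that it disintegrates sooner, and compare its release curve in mg/cm² with both existing patches. Most of the dose may then come out. The mechanism remains unproven, so check used HPMC patches for retained drug and crystals.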